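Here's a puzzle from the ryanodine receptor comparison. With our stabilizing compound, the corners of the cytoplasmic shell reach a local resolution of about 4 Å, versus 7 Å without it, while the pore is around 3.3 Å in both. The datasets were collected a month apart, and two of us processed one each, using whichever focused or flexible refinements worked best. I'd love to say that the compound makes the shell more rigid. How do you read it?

Rigidification is plausible, but for now the compound is confounded with processing. Focused or flexible refinement alone could move those corners from 7 to 4 Å, through either better alignment or inflated half-map agreement. The matching pore resolutions argue against a large difference in data quality, though particle number, ice thickness and orientations could still affect the periphery.

Have one person reprocess both datasets identically, with equal particle counts, only junk removed, and the same low-pass filtered reference, symmetry and masks. Compare plain consensus refinements first, because correcting motion hides the thing you want to measure. A few random subsets of each will show how much the gap varies by chance.

Then measure mobility directly. Apply C4 symmetry expansion, refine a corner locally, and compare the spread of its orientations relative to the pore. You can also classify the pooled particles and see where each dataset lands. A narrower distribution with compound supports rigidity, whereas a shifted one suggests a change of state. Check the open, primed and closed populations and FKBP or calmodulin occupancy too, since mixtures blur the shell.

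If the difference survives, ideally on a second pair of grids frozen together from one preparation with a vehicle control, you can say the compound restricts shell motion. Until then, I'd say only that the shell is better resolved in the reconstruction with compound, and note that the processing differed.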